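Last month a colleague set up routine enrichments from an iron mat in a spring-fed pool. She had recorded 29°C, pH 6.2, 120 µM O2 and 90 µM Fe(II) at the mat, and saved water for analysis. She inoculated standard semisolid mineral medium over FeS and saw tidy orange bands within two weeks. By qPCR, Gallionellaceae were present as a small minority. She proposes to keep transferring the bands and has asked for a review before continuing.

Further transfers would repeat the same selection. Those bands experience no more than about a quarter of the pool's oxygen and a tenth of its iron, while the agarose may sustain heterotrophs. Switching to liquid is only half the remedy, since oxide-laden cells would sink onto FeS that has almost no oxygen. She should provide a plain shelf beside the iron source and reproduce the pool there.

The saved water should define the medium's sodium, potassium, magnesium and calcium, with conductivity as a check, because generic medium tends to enrich less well. She should add 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals, then restore the pool's pH and alkalinity with bicarbonate and CO2 once it is autoclaved.

The base is 1–2 mL of sterile medium with 0.5% agarose, rested for 30 minutes in a 10 mL screw-cap tube. The plug is FeS suspension mixed equally with medium and autoclaved with 1.3% agarose. She should place 0.5–0.8 mL on one side and cool it at 45°, rejecting any tube whose base is completely covered. Over this goes 4 mL of medium without agarose. The headspace stays as air, to offset the downward decline in oxygen.

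Uninoculated tubes need two weeks of microelectrode oxygen readings and colorimetric Fe(II) assays at the shelf. Oxygen will probably be around 70–80 µM, so she should try changing liquid depth or plug size to approach the pool.

She can then inoculate 100 µL of fresh mat diluted 10^-4 to 10^-6. After 14 days in darkness at 29°C, she should harvest shelf precipitates and measure Gallionellaceae relative to total bacterial 16S copies. The strongest tube needs three or four dilution series to 10^-7 and a separate purity test, as this ratio does not count cells.

Support for the design comes largely from a single spring. Comparing her isolates with the original mat will show whether she has recovered its main lineage.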